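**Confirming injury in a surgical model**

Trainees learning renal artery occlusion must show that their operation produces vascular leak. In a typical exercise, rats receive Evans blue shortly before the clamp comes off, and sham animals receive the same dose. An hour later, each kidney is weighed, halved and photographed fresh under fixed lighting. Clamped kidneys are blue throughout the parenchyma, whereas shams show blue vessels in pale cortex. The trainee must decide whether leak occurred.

The color here is being judged on the fresh cut face of the organ, where Evans blue shows leak well. Albumin immunostaining becomes necessary when leak must be located in thin paraffin sections by brightfield, because escaped dye can be invisible in that preparation. These kidneys have been neither processed nor thinly sectioned, so the ordinary reading holds. Compare each photograph with the shams and record diffuse parenchymal blue as leak. Support the call with 100 × kidney weight / body weight, which should rise with swelling.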